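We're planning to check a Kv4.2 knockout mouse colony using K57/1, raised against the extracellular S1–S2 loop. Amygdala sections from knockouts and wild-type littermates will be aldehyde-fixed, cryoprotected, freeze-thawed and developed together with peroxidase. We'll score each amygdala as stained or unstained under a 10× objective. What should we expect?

Best answer: Predicting a staining pattern from an immunogen can go wrong when the answer depends on which side of a membrane gets labeled. This antibody is a known example. In fixed rodent amygdala, its label appears on the cytoplasmic side, for no established reason, and an electron microscopist expecting it outside could reject real signal as background.

The same thing may well happen in your sections, but it can't change your scores. At 10×, product on either side of a dendritic membrane contributes to the same brown region, and your freeze-thaw step already gives access to the interior. You are asking only whether staining depends on the protein being present, which it does.

Expect stained amygdala in the wild types and loss of that staining in the knockouts. Develop both for the same time and score them as planned.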